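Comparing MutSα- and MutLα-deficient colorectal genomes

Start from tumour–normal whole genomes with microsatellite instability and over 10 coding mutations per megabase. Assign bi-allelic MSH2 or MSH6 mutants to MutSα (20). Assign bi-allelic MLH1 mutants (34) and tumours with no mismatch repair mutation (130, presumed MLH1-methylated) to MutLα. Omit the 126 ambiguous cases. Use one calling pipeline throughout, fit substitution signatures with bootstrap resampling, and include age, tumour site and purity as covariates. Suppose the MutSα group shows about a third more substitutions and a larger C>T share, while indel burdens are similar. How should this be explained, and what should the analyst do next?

Assigning MLH1 methylation by elimination relies on promoter silencing being the dominant cause of otherwise unexplained microsatellite instability. That holds in colorectal cancer, which is your material. A few hidden MSH2 defects among the 130 would shrink the contrast. To create it, the presumed methylated tumours would need substantially fewer substitutions than true MLH1 mutants, which is unlikely when both lack the same complex.

Signature fitting relies on distinguishable spectra, and mismatch repair signatures overlap with each other and with CpG deamination. That can shuffle attributions, but it cannot change your raw substitution counts or C>T share.

The likeliest explanation is therefore biological. Losing either complex disables repair of replication slippage, consistent with similar indel burdens. MutSα also recognises the T:G mismatches left by 5-methylcytosine deamination, and a role in their repair that depends less on MutLα would explain the extra C>T mutations.

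Next, check in the raw spectra that the excess falls at CpGs, tracks methylation in normal colon and shows little replication-strand asymmetry, as deamination predicts. Repeat the comparison with the 34 MLH1 mutants alone, and view MSH2 and MSH6 separately, since MSH6 loss spares MutSβ. I would expect the substitution difference to hold.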